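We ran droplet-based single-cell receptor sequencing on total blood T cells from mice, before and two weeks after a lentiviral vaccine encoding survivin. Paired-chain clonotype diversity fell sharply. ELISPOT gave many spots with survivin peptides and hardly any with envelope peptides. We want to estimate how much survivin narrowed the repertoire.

Droplets capture T cells regardless of specificity, so each clonotype frequency p reflects responses to both survivin and the vector preparation. Therefore D = exp(−Σ p ln p) reflects both too. Vector alone can lower D about as much as vaccine, through expansions that peptide ELISPOT misses.

Isolating survivin thus requires subtraction. Sequence mice given empty vector matched for production, dose, route and schedule, equalize cell counts, and compute each animal's log10(D_after/D_before). Only the excess drop over controls supports a survivin effect. Also compare V/J usage and the share held by clones above 1%, which may discriminate better.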